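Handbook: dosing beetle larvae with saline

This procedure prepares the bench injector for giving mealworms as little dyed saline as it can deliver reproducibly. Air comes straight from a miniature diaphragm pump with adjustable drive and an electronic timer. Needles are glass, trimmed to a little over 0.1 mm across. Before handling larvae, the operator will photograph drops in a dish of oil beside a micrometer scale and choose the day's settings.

1. Set maximum drive and a 10 ms pulse. Gentler pressure seems right for a tiny dose, but needs longer pulses for stable ejection and roughly doubles the minimum.
2. Photograph replicate drops and calculate V = πd³/6. Use only round, unbroken ones, since the formula assumes a sphere.
3. Vary duration at that pressure to find both ends of the stable range, because overly short pulses are unstable at any pressure. Expect a minimum near 25 nL at 10 ms or less, with a standard deviation of about 15%.
4. Repeat at lower pressure, comparing the smallest stable drops and their scatter. The expected figures are established for only one pump design and tip size.
5. Fit volume against duration within the stable range and confirm with fresh drops. Recalibrate after changing needle, fluid or pressure, as the fit belongs to that combination.
6. Record volumes as measured in oil, since a larva may receive a different amount.
7. Use maximum drive and the shortest stable pulse if that gave the smaller drop. Otherwise, take whichever setting reaches your dose with less scatter.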